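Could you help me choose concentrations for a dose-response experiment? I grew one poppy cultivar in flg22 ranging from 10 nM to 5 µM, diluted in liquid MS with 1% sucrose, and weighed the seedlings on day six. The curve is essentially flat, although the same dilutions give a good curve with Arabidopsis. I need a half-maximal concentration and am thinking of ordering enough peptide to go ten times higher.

Hold the order and try removing the sucrose. Poppy can respond to flg22 yet show little weight difference in 1% sucrose, which could flatten your entire curve. Your dilutions are evidently active, but Arabidopsis keeps responding in sugar and would never alert you to this problem.

Begin with just water and your top dose of 5 µM, each in 0% and 1% sucrose. Use equal MS strength and leave all wells unrefreshed. This comparison matters because the support for a sugar effect is still slim. Weigh eight or more seedlings per condition on day six, then repeat with a fresh sowing.

For each medium and run, compute inhibition as 100 × (1 − mean treated weight / mean mock weight). A reduction of around a quarter is realistic for poppy without sugar.

If the sugar-free controls grow well and inhibition repeats, rerun the full series in that medium. Estimate the half-maximal concentration only if the curve reaches a plateau. If both media give nothing, test leaf discs for a reactive oxygen burst with luminol.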